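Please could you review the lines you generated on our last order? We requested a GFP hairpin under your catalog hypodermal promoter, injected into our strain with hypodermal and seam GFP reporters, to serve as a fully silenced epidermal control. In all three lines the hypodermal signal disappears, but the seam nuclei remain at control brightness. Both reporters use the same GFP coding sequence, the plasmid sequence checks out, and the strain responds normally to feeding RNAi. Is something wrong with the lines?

The lines are most likely fine, but the promoter doesn't cover everything you need. Loss of hypodermal GFP in all three shows that the hairpin works. Seam cells are separate from the hyp7 syncytium, and a hairpin under a hypodermis-specific promoter such as dpy-7syn1 can leave them bright even when systemic RNAi is intact. A normal feeding response therefore doesn't mean that hairpin silencing will spread. Random array loss would not spare the seam so consistently.

To get a fully silenced control, I would do the following:

1. Feed GFP RNAi to the parent strain and score the seam specifically, if you haven't already. Dimming confirms that this reporter can be silenced.
2. Put the same hairpin under a seam promoter, such as SCM or the srf-3 first intron with a minimal pes-10 promoter, and co-inject it with the existing plasmid at about 10 to 25 ng/µl each. Including a red nuclear reporter under the seam promoter shows which cells express the array.
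3. Score three lines at L4 beside noncarrier siblings, allowing time for existing GFP to decay. Integrate the best if silencing is patchy.

If the seam stays bright even on feeding, suspect persistent GFP or a weak seam response, and expose the parents too before scoring their progeny. If feeding works well, it can serve as your silenced control in the meantime.

Keep the present lines, because they are the properly matched control for any experimental hairpins using this promoter. Spread varies between constructs and labs, so recheck both reporters if you change the promoter, dose or stage.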